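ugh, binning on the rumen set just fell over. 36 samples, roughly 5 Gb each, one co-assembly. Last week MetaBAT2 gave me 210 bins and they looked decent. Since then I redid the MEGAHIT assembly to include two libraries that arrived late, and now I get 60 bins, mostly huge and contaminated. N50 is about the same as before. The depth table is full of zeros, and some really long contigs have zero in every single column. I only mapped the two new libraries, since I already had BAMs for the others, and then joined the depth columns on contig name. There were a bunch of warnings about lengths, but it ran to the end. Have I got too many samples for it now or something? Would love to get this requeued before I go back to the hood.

Your sample count is fine. The trouble is almost certainly that the old BAMs belong to the old assembly. MEGAHIT reuses names like k141_12345 for unrelated contigs on each run, so your join attached depths to the wrong sequences and left zeros where names didn't match. That explains the length warnings and the huge, mixed bins.

Keep the new assembly and remap every library to it. Build a fresh Bowtie2 index in a clean directory, so the pipeline can't pick up stale files, then map, sort and index each sample as an array job. Make the depth table in a single call, with no manual join:

jgi_summarize_bam_contig_depths --outputDepth depth.txt new_bams/*.bam

Then rerun MetaBAT2 with last week's settings, queued to start only if the mapping and depth jobs succeed. You can reuse the two late libraries' BAMs if they were mapped to this exact assembly.

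For a one-minute confirmation, run samtools view -H on an old BAM and a new one and compare the lengths for a few shared contig names. They should disagree.

After remapping, the length warnings and long all-zero contigs should be gone, and I'd expect roughly 200 bins again. If warnings persist, check that the index, BAMs and MetaBAT2 input all use the same FASTA. Last week's bins are still valid if you need something meanwhile.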